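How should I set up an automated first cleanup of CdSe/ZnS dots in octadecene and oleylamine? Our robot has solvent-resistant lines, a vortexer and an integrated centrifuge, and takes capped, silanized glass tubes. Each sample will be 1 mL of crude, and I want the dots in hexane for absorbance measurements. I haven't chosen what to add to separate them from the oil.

Solvent attack on the robot is a common concern, but your lines are made to resist it. With automation and hydrophobic glass, I'd ask whether the surface has to catch the product. When it does so through a clinging layer of liquid, anything that dissolves the layer weakens capture. On silanized bead columns, for instance, dots stay put in an oil film, and ethanol-precipitated clumps don't adhere. Those columns are loaded and washed with methanol before a short exposure to ethanol.

Your glass is only a container, though. The centrifuge collects aggregates whether or not they stick to anything, so there's no film to preserve, and oil dissolving into the supernatant is just what you want.

Use ordinary antisolvent precipitation. Dilute the crude with a little hexane to help the liquids mix, add ethanol until it stays cloudy, vortex and spin. Draw off the supernatant and redisperse the pellet in hexane.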